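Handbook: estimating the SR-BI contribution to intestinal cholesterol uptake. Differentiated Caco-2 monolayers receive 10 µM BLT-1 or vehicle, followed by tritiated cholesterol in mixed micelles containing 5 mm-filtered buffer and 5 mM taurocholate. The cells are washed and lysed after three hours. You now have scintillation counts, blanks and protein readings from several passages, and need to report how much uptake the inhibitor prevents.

1. Confirm the tracer, because it matters more than replicate number. In this system, 22-NBD-cholesterol stays near 100% of vehicle under BLT-1, even though 21-methylpyrenyl-cholesterol uptake falls by over 60%. Tritiated cholesterol depends on its carrier and has no NBD group, so the ordinary analysis applies.

2. Subtract the blank and divide by protein, which corrects for background and differences in cell mass.

3. Calculate percent inhibition as 100 × (1 − treated/vehicle) within each passage, since baseline uptake varies between cultures.

4. Report the mean and confidence interval across passages, which are your independent replicates. Call the result BLT-1-sensitive uptake, because you used a drug to block the receptor.

5. Use your own estimate to plan further work. Findings are mixed across labs, so check that the effect holds between your passages.

No additional probe is needed. Anyone who later adds NBD as a passive control should validate it first, because high-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can both lower its uptake.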